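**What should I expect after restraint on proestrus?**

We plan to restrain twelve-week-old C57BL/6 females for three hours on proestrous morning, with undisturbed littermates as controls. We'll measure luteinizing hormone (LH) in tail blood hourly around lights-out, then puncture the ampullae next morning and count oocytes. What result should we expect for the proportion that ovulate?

**Best answer**

You are disturbing a timed process and inspecting its product once, a day later. Whenever things keep changing through such a gap, different histories can finish looking alike. Two buds on a cut Arabidopsis stem can end up equally long because the dominant one stopped and the suppressed one caught up, so final lengths conceal strong competition.

In your mice, what continues is transport. Oocytes stay in the ampulla only for a while, so an animal that ovulates ahead of schedule can look just like one that never ovulates. Your stressed group may well score lower than the controls, but that score could exaggerate blockade.

Flat evening LH and an empty ampulla don't establish failure to ovulate. Some such mice have oocytes further down, apparently released early. The evidence is thin and the frequency varies, so you may find none or several.

Take both oviducts intact 16 to 17 hours after the expected LH peak, and confirm that controls have cumulus-enclosed oocytes in swollen ampullae. Wherever an ampulla is unswollen or empty, tease open the entire oviduct in buffered saline, recording oocyte position as well as number. Write "no ovulation detected by collection" only when both sides are fully searched and empty.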